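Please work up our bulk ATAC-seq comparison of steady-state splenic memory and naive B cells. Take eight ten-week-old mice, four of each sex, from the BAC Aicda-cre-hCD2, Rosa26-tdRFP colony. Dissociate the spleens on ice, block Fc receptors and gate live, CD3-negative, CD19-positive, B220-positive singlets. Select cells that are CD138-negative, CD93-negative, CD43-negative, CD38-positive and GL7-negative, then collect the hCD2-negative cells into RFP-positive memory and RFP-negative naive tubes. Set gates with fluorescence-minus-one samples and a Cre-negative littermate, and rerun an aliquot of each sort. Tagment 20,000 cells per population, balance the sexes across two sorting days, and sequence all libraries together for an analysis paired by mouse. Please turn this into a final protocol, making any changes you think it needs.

My weakest assumption is that RFP means memory. The reporter records any past Cre expression, including transient Aicda activity during development or brief activation. In unimmunized ten-week-old mice, true memory cells are scarce, so labeling even a small fraction of the huge naive pool could supply much of my RFP-positive tube, though laboratories report mixed results on such background labeling. Those cells would be CD38-positive, GL7-negative and hCD2-negative, passing every gate. I don't know their share, but neither a Cre-negative littermate nor a rerun would expose them, and bulk ATAC-seq would simply show blunted differences.

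Marginal zone cells also pass my gates. If they are unevenly represented between the tubes, their distinctive chromatin could masquerade as a memory signature.

The other contaminants worry me less. GL7, CD38 and hCD2 deal with germinal center and currently AID-expressing cells, CD138 with plasma cells, CD93 with transitional cells and CD43 with most B-1 cells. Pairing by mouse and balancing sexes across days handles batch effects. Requiring class switching would give me independent evidence of activation, at the price of losing IgM memory and lowering yield.

I will keep the eight mice, cold dissociation, Fc block and existing gates, adding IgM, IgD, CD21 and CD23 with their fluorescence-minus-one controls. Memory cells will be RFP-positive, IgM-negative and IgD-negative, and naive cells will be RFP-negative, IgD-high, CD23-high and CD21-intermediate. I will first sort one spare spleen to see whether 20,000 memory cells are attainable, and otherwise lower the input equally for both populations, scaling the transposase to match. Then I will sort two males and two females per day, rerun aliquots, tagment immediately, sequence all sixteen libraries together and analyze them paired by mouse, reporting the comparison as switched memory versus follicular naive B cells.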